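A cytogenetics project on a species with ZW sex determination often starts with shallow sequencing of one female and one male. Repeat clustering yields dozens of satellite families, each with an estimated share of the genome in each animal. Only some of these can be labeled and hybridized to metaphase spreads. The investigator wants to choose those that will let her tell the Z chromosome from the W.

Reads pool copies from every chromosome. Writing A for a family's autosomal total, females carry A_female + Z + W and males carry A_male + 2Z, so:

R = (A_female + Z + W) / (A_male + 2Z)

Large A hides W enrichment, unequal A can mimic even a huge excess, and position never enters the formula. Therefore, give at least half your probes to highly and moderately abundant families regardless of R. Spend the rest on biased families, most abundant first, keeping rare ones with R ≥ 2 or no male reads as possible W-exclusive markers. Verify by hybridizing several animals per sex.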